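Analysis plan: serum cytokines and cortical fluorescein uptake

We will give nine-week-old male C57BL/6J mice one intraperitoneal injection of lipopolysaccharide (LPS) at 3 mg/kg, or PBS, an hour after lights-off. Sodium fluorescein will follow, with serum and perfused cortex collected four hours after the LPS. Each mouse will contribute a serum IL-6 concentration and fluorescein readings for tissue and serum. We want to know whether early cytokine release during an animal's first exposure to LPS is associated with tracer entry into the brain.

The dosing schedule determines what these measurements mean. When the aim is simply to produce a leaky barrier in this strain, one evening injection can be a poor tool, since 3 mg/kg may give little leak and 5 mg/kg can kill. For that aim, 2 mg/kg on two successive evenings is worth piloting against one injection, as results vary among laboratories.

Our question, however, concerns a first exposure. Mice sampled after a second injection would already have spent a day responding to LPS, and their cytokine levels would answer a different question. The single injection therefore stays.

Uptake will be calculated as fluorescein per gram of cortex divided by fluorescein per microliter of serum. We will report the difference in uptake between the LPS and PBS groups with a 95% confidence interval. If that difference is small, we will report it as the finding for this dose and time.

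For the primary analysis, we will calculate the Spearman correlation between IL-6 and uptake within the LPS group, four hours after the one injection.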